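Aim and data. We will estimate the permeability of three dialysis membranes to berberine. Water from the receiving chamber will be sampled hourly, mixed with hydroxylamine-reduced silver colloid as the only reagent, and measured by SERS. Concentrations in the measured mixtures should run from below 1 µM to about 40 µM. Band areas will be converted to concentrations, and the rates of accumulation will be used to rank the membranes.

Quantification. Reading each sample once against a straight calibration line could reverse the ranking. Berberine's signal on this colloid peaks near 1 µM and is weaker at 10–100 µM, so one intensity can mean two concentrations. We will first map the response with standards. Each sample will then be diluted in closely spaced steps, since one large step can jump the peak, and added to fresh colloid at fixed proportion and timing. Where signal falls steadily from the first step, we will calibrate in that range. Otherwise we will map that sample's curve before its concentration enters any permeability fit.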